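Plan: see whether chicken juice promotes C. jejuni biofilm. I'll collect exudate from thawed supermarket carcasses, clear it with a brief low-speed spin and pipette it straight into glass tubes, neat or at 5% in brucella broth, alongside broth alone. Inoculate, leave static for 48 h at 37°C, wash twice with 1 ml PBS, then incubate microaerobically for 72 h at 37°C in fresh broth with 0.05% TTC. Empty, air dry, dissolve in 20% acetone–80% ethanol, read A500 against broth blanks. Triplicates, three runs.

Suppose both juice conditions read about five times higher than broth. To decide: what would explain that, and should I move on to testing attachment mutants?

Let's follow what goes into each tube. The broth tubes receive C. jejuni. The juice tubes receive C. jejuni plus whatever lived on the carcass, because a brief low-speed spin removes debris but leaves most bacteria suspended. Raw exudate could carry roughly thousands to millions of organisms per millilitre, including enterobacteria, staphylococci and pseudomonads. Even at 5%, we add plenty. Those that thrive at 37°C can double in about half an hour, against one to two hours for C. jejuni, so 48 hours lets them take over.

Whatever sticks to the glass then gets another 72 hours in fresh broth. Many of these organisms grow well microaerobically and reduce TTC to the same red formazan. Broth blanks cannot reveal them, and repeat runs would reproduce the contamination. Similar readings from neat and 5% juice fit a living inoculum growing to a ceiling, although a saturated surface coating could also give that pattern.

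Could juice residue make the colour by itself? After two washes we have only a thin film, with little reducing capacity, and retained TTC is colourless until reduced. That is unlikely to produce a fivefold rise, whereas growing bacteria continually regenerate reducing power.

The likeliest explanation is therefore carcass flora contributing much or all of the extra signal. Juice may also help C. jejuni attach, but this experiment cannot show it, so we should hold off on the mutants, whose defects could be masked. We should spin the juice hard, pass it through a 0.2 µm filter and confirm sterility by plating. Then we repeat with uninoculated neat and 5% juice tubes carried through every step, and plate the attached material to check its identity. Uninoculated raw juice turning red alongside would confirm the problem. If the increase survives in sterile juice with colourless blanks, the mutants are worth testing.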